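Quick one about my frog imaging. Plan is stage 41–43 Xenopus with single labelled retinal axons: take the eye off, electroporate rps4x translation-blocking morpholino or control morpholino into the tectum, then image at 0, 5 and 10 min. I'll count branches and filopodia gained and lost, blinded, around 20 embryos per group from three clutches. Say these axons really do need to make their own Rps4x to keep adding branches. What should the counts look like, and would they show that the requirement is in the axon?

The signal begins with rps4x mRNA already in the axon. Removing the eye that supplies the labelled axon cuts off further delivery from the soma, while the severed arbor can remain active over a short experiment. Morpholino entering the arbor then stops new Rps4x synthesis but leaves existing protein in place. If continued branching depends on fresh protein, as supposed, additions should fall as that small supply is used. Injury from eye removal and the pulses is shared by the controls.

Much of the morpholino goes elsewhere, particularly into tectal cells, which supply branching cues. Could their impairment produce the same counts? Their Rps4x sits in a large stock of ribosomes that last for days, and the morpholino does not remove it. Even with a complete block, an interval of tens of minutes would cost roughly a percent or a few of their translational capacity. That is unlikely to change their signalling enough to suppress branching. The concern would become serious if many hours separated electroporation from imaging, allowing ribosome depletion and nucleolar stress to develop.

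At the counting step, protrusions that appear and vanish between frames are missed. This lowers absolute counts in both groups, but is unlikely to create a large difference. Losses may also decline slightly after knockdown because there are fewer new protrusions to retract.

Controls should therefore show additions exceeding losses, while rps4x morphants should show fewer branches and filopodia added, comparatively little change in losses, and net growth closer to zero. Provided imaging follows electroporation promptly, this would be good evidence for a requirement in the axon, since the soma is absent and the tectal cells have had little time to deteriorate. Electroporating the tectum before the axons arrive and finding normal branching would strengthen that assignment directly.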